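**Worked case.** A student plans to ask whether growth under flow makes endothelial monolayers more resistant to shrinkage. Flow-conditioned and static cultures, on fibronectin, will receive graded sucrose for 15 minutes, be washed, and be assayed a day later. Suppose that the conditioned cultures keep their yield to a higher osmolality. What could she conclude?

The challenge is delivered by a single agent. Resistance to any challenge may be resistance to its intended action or to a side effect, and both produce the same shifted curve. Conditioned cells might, for example, simply stay attached better during viscous washes. She would then credit flow with a volume tolerance that it never conferred.

So far she could claim only resistance to the sucrose treatment. Sucrose is not a guaranteed test of volume alone, since it can injure adherent endothelium more than nominally matched NaCl. The mechanism is unknown and laboratories disagree, so she must check. She should give both cultures both solutes, in one buffer at matched, verified osmolalities, and examine them for detachment. A real gain in shrinkage tolerance should appear in both series. For each culture, she should quote a limit that both solutes support.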